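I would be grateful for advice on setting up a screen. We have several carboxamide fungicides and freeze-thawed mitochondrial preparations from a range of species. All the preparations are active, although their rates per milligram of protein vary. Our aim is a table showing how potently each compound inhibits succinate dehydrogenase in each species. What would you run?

Build the table from succinate:cytochrome c reductase titrations with no quinone added. The customary decylubiquinone assay makes carboxamides seem weaker because substrate and inhibitor compete for one site.

Begin by adjusting every preparation to a common uninhibited succinate dehydrogenase activity. Next, record cytochrome c reduction at 550 nm with cyanide and rotenone present, subtract the malonate-resistant rate, and fit each IC50. Finally, retest every compound in every species using glycerol-3-phosphate, which also depends on endogenous quinone and complex III. Much weaker inhibition there implicates succinate dehydrogenase, whereas comparable inhibition means complex III may contribute.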